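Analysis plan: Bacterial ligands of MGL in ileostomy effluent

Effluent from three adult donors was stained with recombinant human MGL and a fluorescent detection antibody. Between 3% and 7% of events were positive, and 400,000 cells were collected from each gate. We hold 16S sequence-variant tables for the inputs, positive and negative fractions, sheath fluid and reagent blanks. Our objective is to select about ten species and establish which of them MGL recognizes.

The customary first move is to delete variants absent from the inputs, particularly skin and environmental organisms. We will restrict that exclusion to scoring, since sorting can reveal rare binders and an organism of doubtful origin may still bind.

Variants present in every input and exceeding 0.1% in at least two will be ranked by the donor mean of f × p / u (positive event proportion × positive-fraction abundance / input abundance). We will check that rank does not track input abundance.

Variants undetected in inputs but recurring in positive fractions will form a second, unscored list. Comparable levels in blanks or negative fractions will lower their priority. Habitat alone will not.

Both lists will receive culture slots, as their relative yield is uncertain. Each species matching a selected variant will be stained at the sorting concentration and in a titration, alongside unstained and antibody-only controls. Specificity will require inhibition by both 100 mM GalNAc and 10 mM EGTA, tested separately. Negative cultures will be considered inconclusive. Second-list successes will be reported as binders detected only after sorting, without claiming intestinal residence.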